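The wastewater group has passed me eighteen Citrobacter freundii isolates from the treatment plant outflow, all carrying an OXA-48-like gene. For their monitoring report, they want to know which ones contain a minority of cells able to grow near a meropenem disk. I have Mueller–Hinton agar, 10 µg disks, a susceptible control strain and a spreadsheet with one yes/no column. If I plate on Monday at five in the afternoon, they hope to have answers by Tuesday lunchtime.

Tuesday can give me a yes, but it cannot give me a no. With these enzymes, surviving cells may take 40 hours to form visible colonies, even inside a wide zone. I need the incubator until nine on Wednesday morning.

After 18–20 hours at 37 °C, I will measure diameters for the susceptibility categories, count inner colonies and take photographs. Clear zones get entered as undetermined, and the same plates go back in. On Wednesday I will compare them with the pictures. Discrete Citrobacter colonies on either day mean positive, with the time noted. Only zones still empty are screen-negative.

Could the drug simply wear out? The control will stay in just as long, and I will repeat the run if its zone shows growth. I will also find disks with 10 µg meropenem plus 5 µg avibactam. Colonies around meropenem alone would point to an avibactam-sensitive enzyme.

Evidence for this timing is thin, and very rare cells could still escape me. Firm claims will need prompt colony-versus-parent minimum inhibitory concentrations and population analysis profiling.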